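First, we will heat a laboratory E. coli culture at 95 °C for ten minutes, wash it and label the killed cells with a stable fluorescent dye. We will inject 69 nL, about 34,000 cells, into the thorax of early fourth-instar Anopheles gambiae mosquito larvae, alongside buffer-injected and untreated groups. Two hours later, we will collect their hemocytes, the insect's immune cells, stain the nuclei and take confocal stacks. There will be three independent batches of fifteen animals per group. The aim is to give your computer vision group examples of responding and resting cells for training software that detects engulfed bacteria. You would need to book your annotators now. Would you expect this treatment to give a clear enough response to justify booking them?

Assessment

A dose of 34,000 bacteria in 69 nL corresponds to about 500 million per millilitre, an ordinary suspension that should pass through a fine needle. A fourth-instar larva has hemocytes numbering in the low thousands, so there would be roughly ten bacteria per cell. Even if only a tenth were captured, that would average about one per hemocyte, with more in the actively phagocytic granulocytes. Too small a dose is therefore unlikely.

Heating could matter if uptake required live bacteria or delicate surface proteins. However, ten minutes at 95 °C leaves peptidoglycan, lipopolysaccharide and the overall cell shape largely intact, and mosquito hemocytes readily engulf killed E. coli. Uptake begins within minutes, so two hours allows ample time. Digestion may have started by then, but a stable dye should keep the engulfed material visible.

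The injection itself might blur the contrast between groups. Against a body volume of a few microlitres, 69 nL adds only a few percent, which should be tolerated. Wounding can activate hemocytes, but it cannot put labelled bacteria inside them, and the untreated larvae supply resting examples. Bacteria merely stuck to a cell should also be mostly distinguishable, since a hemocyte is around ten micrometres across and confocal sections are about one micrometre thick.

The remaining question is yield, because many hemocytes stay attached to tissues during collection. Three batches of fifteen give 45 larvae per group. If each provided only a hundred usable cells, there would be 4,500 per group, and a pessimistic uptake rate of one in ten would still give 450 positive examples. Losing a fifth of the injected larvae would leave about 360, and the actual count could easily be several times higher.

The treatment is very likely to give a clear response, with plenty of hemocytes containing fluorescent bacteria and plenty of resting cells for comparison. Go ahead as planned and book the annotators.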